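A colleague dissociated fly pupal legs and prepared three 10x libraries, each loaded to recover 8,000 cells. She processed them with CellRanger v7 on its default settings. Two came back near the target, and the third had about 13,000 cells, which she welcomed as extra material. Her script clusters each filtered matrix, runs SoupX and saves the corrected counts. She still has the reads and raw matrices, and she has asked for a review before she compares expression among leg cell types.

The third library needs its cell calls checked before any correction. Its 5,000 extra barcodes may be empty droplets or damaged cells. SoupX judges contamination from marker transcripts in clusters that should not express them, and a cluster of empty droplets looks almost entirely contaminated. This is probably why such barcodes can raise the estimate severalfold. Her script would then subtract real expression from good cells.

I would ask her to proceed as follows.

1. Plot a histogram of log UMIs per called barcode for each library. A separate low peak, together with surplus calls, suggests overcalling. Libraries that match their loading and lack this peak need no forcing.
2. Where both signs appear, rerun `cellranger count` with `--force-cells=9600`, which is 20% above her target. Setting `--expect-cells` would not cap the calls.
3. Plot again. The low peak should be smaller but still visible, showing that the cutoff reaches beyond the good cells. If it has gone, raise the number, perhaps to 11,000.
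4. Place a UMI threshold at the trough in that library's own histogram.
5. Cluster provisionally. Suspect barcodes often group together between related cell types on a UMAP. Remove those below the threshold unless they have distinctive markers.
6. Recluster, then give SoupX the retained counts, their clusters and the complete raw matrix. Run `autoEstCont` and read the estimate before allowing `adjustCounts` to run.

Whole cells commonly give 0–10% contamination, so a far higher figure should send her back to the calls. She should also repeat the estimate at several nearby caps, because stability matters more than the exact number. The evidence for this approach is narrow, and the margin is only a starting point. Forcing could do harm if her loading count was unreliable or the low peak contains real RNA-poor cells.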